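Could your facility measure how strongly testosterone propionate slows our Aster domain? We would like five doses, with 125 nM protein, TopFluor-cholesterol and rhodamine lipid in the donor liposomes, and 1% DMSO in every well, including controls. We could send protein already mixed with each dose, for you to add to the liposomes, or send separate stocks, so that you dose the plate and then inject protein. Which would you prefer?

Solvent effects on the bilayers are the usual concern, but your DMSO is equal throughout, so it won't account for differences between doses. What separates your options is whether the inhibitor has encountered everything in the well before the clock starts. When a hydrophobic compound is equilibrated with its target alone, adding a lipid phase sets it moving again. Early readings then describe an occupancy that the complete mixture can't sustain.

In your premixed tubes, the steroid would probably saturate the Aster domain, then pass into our liposomes and leave the protein free to carry fluorescent sterol. We could end up reporting almost total inhibition for wells that were transferring briskly a little later.

Please send separate stocks. With an Aster domain that binds this steroid, such as Aster-B, premixing produces an S-shaped trace, whose flat beginning lengthens with dose and makes initial rates overstate sustained inhibition. Adding protein last all but abolishes that delay. Neither order gives a complete block, even at a large excess, so don't expect the dose curve to reach 100%.

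We will mix donors and acceptors at 8 µM lipid each, incubate them with steroid for two minutes, inject protein, and read every ten seconds for at least ten minutes. If a lag remains, we will extend the incubation until the traces stop changing. For traces without one, we will subtract the matching protein-free slope from each initial slope and report inhibition as 1 − v(compound)/v(vehicle).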